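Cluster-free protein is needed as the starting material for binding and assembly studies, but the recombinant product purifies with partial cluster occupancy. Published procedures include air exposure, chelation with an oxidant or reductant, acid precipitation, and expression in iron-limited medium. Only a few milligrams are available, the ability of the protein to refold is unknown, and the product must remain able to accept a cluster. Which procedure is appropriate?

Anaerobic chelation with a reductant is the best choice, because it avoids deliberate unfolding and keeps the cysteines reduced.

- Treat about 0.2 mg first with 10 mM EDTA, 5 mM fresh dithionite and 5 mM DTT at pH 8 for one to two hours, or overnight at 4 °C if necessary.
- Desalt thoroughly and confirm removal by iron assay, since reduction alone bleaches clusters.
- If the site spans subunits, stray metal may keep cluster-free protein dimeric. Compare gel filtration before and after overnight treatment with 100 mM dipicolinic acid (pH 7.0, room temperature).
- Check that this portion reconstitutes before committing the remainder.

If the cluster resists, use EDTA with ferricyanide (about 50 and 20 equivalents) briefly on ice, then desalt and reduce with DTT. Air exposure is less controlled, acid precipitation depends on refolding, and iron-limited expression requires a new preparation that may still contain some cluster.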